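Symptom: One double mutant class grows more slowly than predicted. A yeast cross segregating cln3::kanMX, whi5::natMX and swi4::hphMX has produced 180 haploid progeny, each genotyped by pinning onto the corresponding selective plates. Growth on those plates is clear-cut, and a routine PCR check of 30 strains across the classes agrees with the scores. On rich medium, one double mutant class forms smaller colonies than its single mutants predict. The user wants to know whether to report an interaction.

Action: Proceed with the plate genotypes. Typing every segregant molecularly is warranted when a deletion is followed through dsdAMX, because D-serine growth can misreport the allele often enough to distort interactions. All three markers here are scored with antibiotics, and the usual spot check has passed.

Fit log colony size against the deletions and their interaction terms, allowing for plate effects. If the confidence interval for that pair's term lies below zero, report a negative interaction relative to the multiplicative expectation, together with its size and uncertainty.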